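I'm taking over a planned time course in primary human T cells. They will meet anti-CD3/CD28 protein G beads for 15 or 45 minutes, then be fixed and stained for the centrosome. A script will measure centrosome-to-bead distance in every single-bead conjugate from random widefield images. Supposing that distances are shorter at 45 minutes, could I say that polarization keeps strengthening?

Cherry-picking isn't a concern, with a script measuring random fields. But I would be treating the target as stationary while giving the cells more time to act on it. Anything gradually drawn into a cell can get nearer to its organelles without their moving at all.

Primary human T cells can engulf these beads by 45 minutes, much as Jurkat cells can engulf anti-CD3 beads. My late sample might therefore overstate polarization, and I'd be describing uptake as a maturing synapse. As planned, I could claim only increased proximity, with engulfment as a possible explanation.

How often it happens with our cells is something I must measure. I'll add phalloidin, take confocal z-stacks at both times, and report the fraction of beads enclosed or deeply wrapped by cortical actin. If that is rare, I'll compare distances for confirmed external beads alone. If it is common at either time, exclusion could leave a skewed subset, so I'll move the whole time course to a flat stimulatory surface.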